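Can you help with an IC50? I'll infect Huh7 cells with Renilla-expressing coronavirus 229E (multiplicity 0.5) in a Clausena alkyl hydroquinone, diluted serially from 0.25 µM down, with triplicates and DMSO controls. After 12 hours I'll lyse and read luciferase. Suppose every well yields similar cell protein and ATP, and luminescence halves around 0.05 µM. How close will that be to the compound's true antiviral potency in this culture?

The luminescence reports how much active Renilla enzyme has accumulated, which depends on viral entry, RNA synthesis and translation. A compound with no antiviral action could still lower it by damaging the cells or by interfering with the light reaction.

Cell damage is a reasonable concern for a lipophilic, redox-active hydroquinone. However, halving the signal this way would require substantial cell loss or metabolic failure at 0.05 µM. Protein and ATP remain steady even at five times that concentration, so toxicity is a poor explanation.

Direct interference is also conceivable, since Renilla oxidises coelenterazine and the compound or its quinone might inhibit the enzyme. That would require potent inhibition to persist after medium removal and dilution into lysis and assay buffers. Some compound will remain in membranes, but probably only enough to give nanomolar concentrations in the reaction, far below those usually needed for optical quenching or nonspecific redox effects. Specific inhibition is possible but unlikely, and adding compound to lysate from untreated infected cells would readily check it.

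Finally, 12 hours at a multiplicity of 0.5 mainly captures the first round of infection. An additional effect on assembly or release would be underrepresented, but nothing here suggests one, and the falling signal already points to an earlier step.

The reading of about 0.05 µM should therefore be a good estimate of antiviral potency in this culture, probably within the roughly twofold variation typical of such assays. It can be reported as a 12-hour reporter IC50 of about 50 nM, with no toxicity detected up to 0.25 µM.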